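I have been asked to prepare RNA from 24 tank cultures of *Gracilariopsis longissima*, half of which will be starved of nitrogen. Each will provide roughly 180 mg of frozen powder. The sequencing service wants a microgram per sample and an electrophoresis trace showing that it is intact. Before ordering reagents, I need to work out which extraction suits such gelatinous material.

My instinct says CTAB, given all that polysaccharide. But in this agar producer, phenol-free guanidine lysis with a silica column delivers several times the RNA of CTAB and lithium chloride, and in better condition. The cause is uncertain, but I cannot spare that much yield.

I will vortex the frozen powder straight into the guanidine buffer of a standard RNeasy Plant Mini kit, complete the column procedure and add DNase treatment. One spare sample will go first to confirm quantity and integrity in our cultures. I am ordering the standard kit today.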